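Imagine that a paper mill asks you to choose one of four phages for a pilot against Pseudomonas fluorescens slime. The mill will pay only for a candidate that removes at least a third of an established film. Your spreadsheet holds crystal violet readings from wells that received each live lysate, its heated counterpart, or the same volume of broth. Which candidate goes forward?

Your recommendation depends on the denominator. Heat-killed lysate can build extra biofilm, so scoring against it could push a useless phage past the mill's threshold, or conceal one that encourages slime. Score against the broth wells. Within each experiment, using blank-corrected means, percent removal is 100 × (broth − live) / broth. Rank the candidates on that, and score each heated lysate separately in the same way. Laboratories have seen mixed results with heated stocks, so check heated divided by broth for all four. Only a ratio near one makes the choice of reference harmless.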